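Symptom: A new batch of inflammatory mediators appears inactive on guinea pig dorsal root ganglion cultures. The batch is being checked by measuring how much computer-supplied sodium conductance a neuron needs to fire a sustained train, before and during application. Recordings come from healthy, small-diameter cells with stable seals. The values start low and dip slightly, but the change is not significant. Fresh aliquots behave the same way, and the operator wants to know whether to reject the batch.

Likely cause: The chosen cells have little room to move. Small neurons are normally close to their tipping point, so even active mediators produce a slight drop. Medium–large neurons start further away and can drop by about half. A flat result in small cells shows neither that the batch is inactive nor that those cells are unaffected.

Remedy: Retest on larger, transiently spiking neurons before rejecting anything. Start above 30 µm, but plot baseline threshold against diameter to choose your own cutoff, because the supporting evidence is sparse and species differ.

1. Bring the membrane to −65 mV and find rheobase with two-second steps.
2. Increase the conductance, finding rheobase again each time, until it yields at least four spikes. Divide by capacitance.
3. Repeat both steps during application. Enter zero if no added conductance is needed.
4. Subtract the second value from the first. Avoid logarithms, which cannot handle the zeros.

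Verification: Look for a fall exceeding the drift in mediator-free recordings. Unchanged rheobase or input resistance does not rule out a response. If larger cells also stay flat, investigate the batch.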